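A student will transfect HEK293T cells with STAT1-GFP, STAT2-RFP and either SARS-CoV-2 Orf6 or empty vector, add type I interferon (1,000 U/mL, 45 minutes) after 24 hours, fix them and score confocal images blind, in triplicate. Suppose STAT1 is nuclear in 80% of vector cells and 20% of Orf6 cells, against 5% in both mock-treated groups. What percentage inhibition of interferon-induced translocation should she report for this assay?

She should report 80% inhibition.

Interferon raises the proportion of cells with nuclear STAT1 by 75 percentage points with vector (80 − 5) and by 15 points with Orf6 (20 − 5). Inhibition is therefore (1 − 15/75) × 100 = 80%.

Might the bulky tags or overexpression explain the block? Both groups carry the same reporters, and in vector cells these behave as STATs should, staying largely cytoplasmic at rest and entering the nucleus after interferon. Native STAT dimers are also already too large to enter without active transport. The tags therefore do not account for the difference, and Orf6 inhibits interferon-induced STAT1-GFP translocation by 80% in this assay.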